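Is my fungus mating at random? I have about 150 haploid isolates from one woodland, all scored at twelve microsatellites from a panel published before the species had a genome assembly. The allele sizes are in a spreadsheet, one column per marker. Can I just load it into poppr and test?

First check that your twelve columns are twelve loci. Published markers can overlap, and overlapping markers are inherited together. The permutation test shuffles them separately, so they inflate the standardized index of association, r̄d, and can make a sexual population look clonal. Clone correction does not fix this.

Align the primers to the assembly, group nested, overlapping or adjacent markers, and keep the most reliably scored one per group. Then redefine genotypes, clone-correct and run `ia` with 999 permutations. Swapping in the omitted partners should leave your conclusion unchanged.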